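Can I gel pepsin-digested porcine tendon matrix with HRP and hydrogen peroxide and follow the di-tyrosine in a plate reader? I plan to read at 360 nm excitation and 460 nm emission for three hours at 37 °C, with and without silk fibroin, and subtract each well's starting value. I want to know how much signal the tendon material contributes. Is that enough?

**Best answer:** A matrix digest has fluorescence of its own, and that background need not hold still. Pepsin-digested bovine meniscus dims for about ten minutes after receiving HRP and peroxide, more deeply with more peroxide, before rising slightly. Starting values and peroxide-free wells both miss the loss, so subtracting them can give negative curves.

Whether tendon does this needs checking. Prepare triplicate tendon-only wells with both reagents, matching wells with water replacing peroxide, and silk to prove the reagents work. Read before addition, straight afterward and every 2 minutes for 30 minutes.

If treated tendon drops below its controls by more than replicate scatter, zero it at its minimum and report the drop separately. Nobody has yet benchmarked that zero against ordinary subtraction, and it sacrifices any earliest crosslinking. If tendon shows no dip while silk rises, subtract starting values as planned.

Either way, run tendon alone at every concentration you blend. Zero silk and blends at their first readings, then compare each blend with its two component curves added together.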